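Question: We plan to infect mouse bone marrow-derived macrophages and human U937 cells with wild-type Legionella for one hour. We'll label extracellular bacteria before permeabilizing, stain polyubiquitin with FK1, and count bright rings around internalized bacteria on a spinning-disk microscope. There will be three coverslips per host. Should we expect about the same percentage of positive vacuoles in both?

Best answer: Unequal uptake is the obvious concern, but you count only internalized bacteria, so it mainly changes how many fields you need.

I'd think harder about calling something positive because it outshines its surroundings. When a stain also binds material in those surroundings, the same amount of target can be obvious in one sample and invisible in another.

FK1 binds polyubiquitin in the cytosol as well as on the vacuole. The mouse macrophages have little cytosolic staining, but if your U937 cells have a lot, they could score falsely low, and you would report a host difference in recruitment that was really a difference in visibility.

Usually both hosts can be scored intact. Expect roughly 65–80% positive in the mouse cells, and about 55% to over 70% in U937. However, labs disagree about whether U937 cytosol hides the rings, and nobody knows why, so check yours.

Add a translocation-defective dotA mutant as the negative control in each host, and inspect the cytosol at identical, unsaturated settings. If wild type and dotA are easy to tell apart, count as planned. If bright cytosol obscures the wild-type rings, break both cell types gently, pellet the nuclei and unbroken cells, and spin the postnuclear supernatant onto coated coverslips before fixing and staining. Until you can see that positive control, report that recruitment could not be reliably assessed in intact cells.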